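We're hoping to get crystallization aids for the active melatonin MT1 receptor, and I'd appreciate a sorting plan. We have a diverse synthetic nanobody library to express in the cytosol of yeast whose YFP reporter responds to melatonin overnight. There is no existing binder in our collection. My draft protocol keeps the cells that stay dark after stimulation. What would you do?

Keep the brightest cells too. Occupying the G protein pocket can push a yeast reporter either way: the nanobody AD101 shuts down adenosine A2A signaling, but nanobodies against an active angiotensin receptor mutant multiply agonist-driven output roughly two to ten times or more without lifting baseline. Those results don't predict MT1, and you have no known binder to test first.

Stimulate with melatonin and collect each tail into its own tube. Retest clones against an irrelevant nanobody, with and without agonist. Discard dark clones lacking receptor or reporter, and take reproducible hits from both pools into binding assays.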